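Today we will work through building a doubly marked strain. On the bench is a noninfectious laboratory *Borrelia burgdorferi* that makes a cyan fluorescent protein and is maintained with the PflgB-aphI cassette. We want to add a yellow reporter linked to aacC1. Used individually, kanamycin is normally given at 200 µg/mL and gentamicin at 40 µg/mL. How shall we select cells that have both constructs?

Keep the kanamycin at 200, but raise the gentamicin to at least 80 µg/mL, and check that dose on the cyan parent before you transform it. The reason is that PflgB-aphI can partly protect against gentamicin. Expect the minimum inhibitory concentration, or MIC, to rise about fourfold from its usual 20 µg/mL. At 40, cells can grow without taking up anything. Perhaps the enzyme modifies gentamicin weakly, though that is untested. The aacC1 marker does not appear to return the favor against kanamycin.

For the check, you need three strains: the cyan parent, an unmarked control, and a known aacC1 carrier. The parent matters most, since that is what your selection must stop. Make twofold dilutions, say 10 through 640 µg/mL final, in duplicate or better. Combine 100 µL of drug at twice its final strength with 100 µL of culture containing 20,000 cells/mL.

Give the plate at least four days at 34°C under 5% CO2. Then inspect at least five dark-field views in every well. A single swimming spirochete counts as growth. Return the plate for several days and watch for red medium turning orange or yellow. The lowest concentration with neither motility nor a color change is the MIC.

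Your working dose must reach the parent's MIC and sit well below the resistant control's. You have room, because aacC1 generally permits growth at several hundred µg/mL. Doubling the parent's MIC, for example to 160, allows for a larger inoculum and a longer wait. That margin has not been validated in sequential transformations, and our numbers apply to one background in liquid, so remeasure whenever the strain, cassette, or medium changes.

During selection, keep a no-DNA culture at the same density to the very end, and confirm your clones by PCR. If you already selected at 40, first passage those candidates at the higher dose with the parent alongside.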